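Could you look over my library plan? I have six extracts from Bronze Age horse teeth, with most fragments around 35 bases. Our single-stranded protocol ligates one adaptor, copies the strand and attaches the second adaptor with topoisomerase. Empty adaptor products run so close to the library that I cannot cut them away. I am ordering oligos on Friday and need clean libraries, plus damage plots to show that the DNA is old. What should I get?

Get a short, 5′-phosphorylated, HPLC-purified first adaptor with a dSpacer, a stable abasic analogue, near its 5′ end.

You may be advised to put uracil there and digest the dimers with uracil-DNA glycosylase (UDG) and APE 1. However, UDG also attacks the deaminated cytosines in your horse DNA. Copying first is no guarantee, because the second adaptor joins the original strand and the copy is finished only after digestion. You could lose the 3′ C-to-T signal while 5′ damage, yield and mapping rate look normal.

Ligate the dSpacer adaptor, copy with Taq, attach the second adaptor and purify. Leave out both UDG and APE 1. Hold the PCR mix at 72°C for five minutes to fill the nick before denaturing, and amplify with a uracil-tolerant polymerase.

Include a blank, since suppression without APE 1 is reported but unexplained. Run an input dilution series too, because dSpacer controls dimers less well than digestion when DNA is very scarce. Finally, sequence shallowly and plot each end separately. C-to-T should climb at both.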